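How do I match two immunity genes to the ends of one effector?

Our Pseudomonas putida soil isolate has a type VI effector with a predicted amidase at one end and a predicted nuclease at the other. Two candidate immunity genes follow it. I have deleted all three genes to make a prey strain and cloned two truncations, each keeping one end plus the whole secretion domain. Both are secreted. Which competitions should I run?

Best answer: The usual approach is to attack that deletion strain alone, but kin can survive a delivered, functional domain even without its immunity gene. You could miss a whole pair while getting perfectly consistent results.

Add a second species. Check that laboratory E. coli is susceptible by expressing each domain in it, sending the amidase to the periplasm and using the secretion domain alone as a control.

Next, delete this effector and all other antibacterial effectors from your attacker, since their killing would mask yours. Keep the immunity and structural genes. This strain should secrete Hcp yet kill no more than a secretion-deficient mutant. Give it empty vector, the full effector or either truncation, and confirm secretion and restored killing by the full effector.

Compete these against both prey species, each carrying empty vector, either immunity gene or both. Start at four attackers per prey for four hours on agar, and compare log counts within species. Assign a pair when only one gene protects against a truncation. If a truncation kills neither prey, try other species or conditions.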